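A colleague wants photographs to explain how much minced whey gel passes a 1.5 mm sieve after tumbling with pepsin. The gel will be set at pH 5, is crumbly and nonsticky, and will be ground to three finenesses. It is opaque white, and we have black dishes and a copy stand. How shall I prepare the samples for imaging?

Contrast needn't worry me, since white fragments stand out against black without staining.

I will, though, be using pictures of prepared particles to explain the behaviour of unprepared ones. That misleads when preparation pulls apart things that would reach the sieve joined. Sticky pH 3 whey mince probably does this, forming clumps that are retained even though their dispersed fragments look small enough to pass.

But that requires adhesion, and this gel doesn't stick. Its crumbs meet the mesh individually, so separating them loses nothing relevant. I'll dilute each digest, spread it into a single layer, and photograph it with a scale. Then I'll calculate equivalent diameters and compare the share of area above 1.5 mm with passage.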